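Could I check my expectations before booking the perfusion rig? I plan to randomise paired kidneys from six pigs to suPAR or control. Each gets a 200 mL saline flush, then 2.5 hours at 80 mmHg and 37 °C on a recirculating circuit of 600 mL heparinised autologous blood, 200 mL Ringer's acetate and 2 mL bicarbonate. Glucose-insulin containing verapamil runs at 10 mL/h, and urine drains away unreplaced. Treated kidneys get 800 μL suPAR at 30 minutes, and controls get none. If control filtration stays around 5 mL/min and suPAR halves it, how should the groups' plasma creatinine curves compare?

There's no muscle in the circuit, so essentially the only creatinine is what came with the blood, and the kidney will draw that pool down. Assuming a haematocrit near 30%, you have roughly 420 mL of plasma plus the Ringer's, or about 620 mL.

The unreplaced urine needs a moment's thought. Filtration removes water along with creatinine, so the concentration falls only insofar as water is reabsorbed. If urine flow approached the filtration rate, both curves would flatten and the reservoir would run dry. At a plausible 0.5–1 mL/min, though, most filtrate is returned and you lose only about 75–150 mL, partly offset by 25 mL of infusion. That shifts the numbers modestly and leaves the comparison intact. Record urine volumes anyway, since they let you calculate clearance directly.

Clearing 5 mL/min from that pool gives a concentration half-life of roughly 90–100 minutes. Halving filtration roughly doubles it. Creatinine leaking from red cells will soften both declines a little, and paired kidneys sharing donor blood should start at nearly the same level.

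So expect the curves to fall together to about 80% of their starting value at 30 minutes, then separate. By 2.5 hours, controls should be at very roughly a third of the starting value and treated kidneys at about half. Creatinine falls in both groups, but more slowly with suPAR, leaving the treated curve higher.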